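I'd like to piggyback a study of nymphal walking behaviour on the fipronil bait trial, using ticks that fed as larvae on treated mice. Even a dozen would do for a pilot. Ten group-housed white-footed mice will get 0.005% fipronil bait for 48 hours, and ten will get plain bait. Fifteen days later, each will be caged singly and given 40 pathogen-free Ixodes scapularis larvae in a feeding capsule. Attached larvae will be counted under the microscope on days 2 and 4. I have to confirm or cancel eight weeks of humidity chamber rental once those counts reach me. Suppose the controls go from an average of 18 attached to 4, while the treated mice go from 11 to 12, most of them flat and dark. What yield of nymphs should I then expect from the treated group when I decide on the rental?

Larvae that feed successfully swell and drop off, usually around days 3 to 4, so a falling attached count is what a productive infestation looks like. But does a steady count mean that none fed? Each treated mouse gets 40 larvae and only 11 or 12 are seen, leaving about 280 across the group whose fate is unknown. Larvae are tiny and easily hidden, so some could feed and leave without ever being counted. Others could leave and be replaced in the count by late or newly visible ones. The flat, dark larvae suggest that fipronil is killing many, but dead ticks stay anchored while successful ones disappear from view.

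Group housing also hides how much bait each mouse ate. Your controls suggest that an unprotected mouse can feed a dozen or more larvae, so one or two underdosed animals might supply your pilot while barely moving the average.

These counts therefore cannot give you a yield, and cancelling on them risks losing a feasible study. Keep the booking for now, and ask the team to collect and count detached, replete larvae from each mouse until feeding ends. Decide from that total, allowing for some failing to moult.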